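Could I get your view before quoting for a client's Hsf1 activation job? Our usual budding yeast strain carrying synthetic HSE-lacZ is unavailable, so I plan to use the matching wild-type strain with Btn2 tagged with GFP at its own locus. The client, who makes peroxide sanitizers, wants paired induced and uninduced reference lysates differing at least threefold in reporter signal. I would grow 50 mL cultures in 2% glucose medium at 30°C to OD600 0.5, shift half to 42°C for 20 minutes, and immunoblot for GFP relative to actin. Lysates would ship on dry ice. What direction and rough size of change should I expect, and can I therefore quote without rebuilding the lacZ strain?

We need a reporter that starts low and accumulates within 20 minutes. BTN2 suits that well, since it is among the most strongly heat-induced Hsf1 targets and its protein is scarce in unstressed cells. At 30°C and OD600 0.5 in 2% glucose, we are well short of glucose exhaustion, so the uninduced half should have a low baseline. Tagging at the native locus retains the promoter that drives the response.

We should consider whether the message becomes protein at 42°C. General translation falls at that temperature, but newly made heat shock transcripts are preferentially translated, and we are below the severe conditions, around 46°C, where synthesis largely stalls. Btn2 turns over quickly, which helps keep the baseline low and costs us little when we harvest without a recovery period. Slow GFP maturation does not matter either, because the antibody detects the polypeptide whether or not it fluoresces.

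Extraction deserves more attention, because Btn2 associates with deposits of misfolded protein during heat stress. Clearing a native lysate could therefore discard some of the induced signal, whereas a denaturing whole-cell preparation recovers it. Total actin should barely change in 20 minutes, even though the cytoskeleton rearranges, and denatured samples will travel well on dry ice.

The client's peroxide business does not alter the experiment, as no oxidant touches these cultures. They have asked for a difference in reporter signal, which does not require lacZ activity or a synthetic promoter.

We can quote without rebuilding the lacZ strain. Expect Btn2-GFP to rise roughly tenfold relative to actin. I am confident of clearing threefold, though the faint baseline makes the exact ratio less certain. Prepare the lysates as denaturing whole-cell extracts so that aggregate-bound Btn2 is retained.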